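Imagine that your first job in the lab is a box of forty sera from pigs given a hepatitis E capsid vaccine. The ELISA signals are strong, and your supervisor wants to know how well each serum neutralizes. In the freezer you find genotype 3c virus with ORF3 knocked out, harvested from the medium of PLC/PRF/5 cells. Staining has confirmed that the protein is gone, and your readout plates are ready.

Now, can an antibody touch that capsid? You learned that ORF3 drives envelopment, so you probably want to say yes. But these particular cells send out almost as much virus without ORF3 as with it, and that virus still wears a membrane. It may come from the trans-Golgi network, though we aren't sure. Use the tube as it is, and a serum with a titer in the thousands can look negative. You would blame a perfectly good antibody response.

So you take the membrane off, exactly as for wild type. To nine volumes of clarified supernatant, add one volume of sodium deoxycholate, 10% weight per volume in water. That gives 1%, and it needs two hours at 37°C. Carry a mock-treated tube alongside. Then load a 50 kilodalton polyethersulfone ultrafilter, spin at about 3,300 × g for ten minutes, and keep what stays on top.

Detergent attacks cells too, so put plain medium through those steps and try it on your monolayer. If the cells suffer, exchange the buffer. Then titrate again by foci, because this mutant gives fewer foci per genome than you would expect.

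How do you know it worked? Try a known positive and a known negative serum on both tubes. You want the positive to give a smooth dose response after treatment. Foci sprinkled across all its dilutions suggest leftover envelope. Also spin both preparations through 10–60% iodixanol, at 255,000 × g for four hours at 4°C, and find the RNA. Lipid is light, so stripped virus moves denser. Do these checks, because we know this behavior from just one strain.

Now open your box. Make fourfold dilutions, start with about a hundred focus-forming units, allow an hour at 37°C, and plate. Report the reciprocal dilution that removes half the foci. That tells you about anti-capsid activity. Whether the pigs are protected remains a separate question.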